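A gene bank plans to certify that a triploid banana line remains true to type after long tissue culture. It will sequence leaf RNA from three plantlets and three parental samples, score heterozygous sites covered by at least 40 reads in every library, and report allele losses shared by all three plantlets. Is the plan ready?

Most readers would fear missing alleles by chance, but 40 reads make that unlikely. More consequential is the demand for unanimity, which discards candidates unexamined. A rule drawn from typical cases removes real ones that look different. Whale researchers who accept only side-on photographs, for instance, lose oblique frames in which identifying scars can show better, probably through shading.

Here the supposedly typical mutation occupies every plantlet uniformly. Yet cultured plantlets can carry different deletions or be chimeras, mixtures of cell lineages. One intact plantlet can veto even the line's commonest deletion, and an altered line would be certified.

Revise the plan, reserving agreement for point markers. Compare each plantlet separately with the parent, seeking complete or partial allele loss across neighbouring genes, and keep regions seen only once. Sequence two sites per region in genomic DNA, in dozens of plantlets and in roots, rhizomes and leaves, alongside parental controls.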